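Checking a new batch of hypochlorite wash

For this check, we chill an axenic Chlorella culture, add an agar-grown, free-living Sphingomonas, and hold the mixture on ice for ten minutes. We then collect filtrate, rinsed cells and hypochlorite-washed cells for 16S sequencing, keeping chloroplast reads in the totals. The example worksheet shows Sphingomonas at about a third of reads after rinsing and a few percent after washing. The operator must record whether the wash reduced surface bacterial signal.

The bacterium was added to bacteria-free, walled algae just ten minutes before harvest, on ice. Depletion by bleach is ambiguous in established associations, where an internal resident might have an extracellular stage or lose DNA during treatment. Here no internal population has had a chance to form, so the usual reading applies.

1. Confirm the stock's axenic record and the mixing time, because these establish that the bacteria were outside.
2. Check the extraction blank, because reagent contamination can contribute Sphingomonas reads and inflate the apparent residue.
3. Compare the rinsed and washed percentages, using the same denominator. Chloroplast reads must stay in, because the only bacterium present would otherwise make up nearly all reads in both samples.
4. Enter both values and record that the wash reduced surface bacterial signal. Imaging is unnecessary, because the preparation already fixes the location.
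5. Plate washed cells if you also need to know whether any bacteria survived, because read percentages do not measure viability.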